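A bright band sits near 66 kilodaltons on a gel of cells labeled with a fluorescent protease probe. It is serum albumin, and it appears even if the probe's reactive group is removed. Nobody knows why it persists, but summing the lane counts it as protease activity.

Fly geneticists have their own version. Expressing a silencing hairpin in neurons can activate the energy sensor AMPK although the hairpin targets nothing, possibly by engaging the silencing machinery. In both fields, a disabled reagent reveals what an untreated sample cannot.

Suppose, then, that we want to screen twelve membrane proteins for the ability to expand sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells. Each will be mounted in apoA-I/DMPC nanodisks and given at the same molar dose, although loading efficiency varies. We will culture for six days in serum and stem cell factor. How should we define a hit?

All our candidates share a scaffold, and anything a scaffold does will appear under every candidate's name. The disk is our probe body or targetless hairpin. Against buffer, inactive proteins could score as hits. There is an added twist, because poorly loaded proteins bring more disks, so a single blank may not serve them all.

We know, from limited evidence, that disks with no cargo can increase total cells and absolute LSK numbers. The mechanism is unexplained, and β-catenin shows no detectable stabilization. Neither that negative assay nor HDL's suppression of progenitors in mice clears the carrier.

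So titrate empty disks over all six days, and top up every preparation to the same lipid and apoA-I dose. Match detergent and feeding, and include buffer wells. Call a hit only when its absolute LSK count reproducibly exceeds that of empty disks at that dose.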